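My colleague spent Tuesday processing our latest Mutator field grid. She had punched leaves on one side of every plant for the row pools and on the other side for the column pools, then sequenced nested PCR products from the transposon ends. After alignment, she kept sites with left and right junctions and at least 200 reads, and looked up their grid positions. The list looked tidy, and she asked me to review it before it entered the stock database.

Rerun the calls from the unfiltered table, accepting any site above background in exactly one row and one column, whichever end supplies the reads. Estimate that background from unrelated pools and drop the 200-read minimum. The tidy list probably omits many heritable insertions, since junction recovery is so uneven that deep sequencing can still miss an end. Poorly amplified insertions nevertheless tend to recur in both their pools, and her separate leaves make a somatic explanation unlikely. Check some of the restored faint and single-junction calls in progeny.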